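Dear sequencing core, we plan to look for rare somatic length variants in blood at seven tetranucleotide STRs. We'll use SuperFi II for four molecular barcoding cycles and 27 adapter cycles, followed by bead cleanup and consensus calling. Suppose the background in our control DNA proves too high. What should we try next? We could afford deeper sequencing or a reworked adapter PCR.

Dear colleagues, both options act after the molecules have been tagged. An error introduced during tagging can be handed to every descendant, and reading more descendants only confirms it.

In your assay, an early slipped copy would resemble a somatic variant, so you could spend the budget and still overcount mutations. Inspect the control families with wrong lengths. If they contain no correct reads, the error probably arose during barcoding.

We would first try Phusion Hot Start II in that step, at 0.1 U per 10 µL. Like SuperFi II, it proofreads and has a binding domain, yet it gives about half the stutter, an unexplained advantage that survives consensus. Changing the adapter enzyme instead removes only about a quarter of raw stutter. Send us the same control DNA barcoded both ways, with identical adapter reactions, and we'll measure the background at each locus.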